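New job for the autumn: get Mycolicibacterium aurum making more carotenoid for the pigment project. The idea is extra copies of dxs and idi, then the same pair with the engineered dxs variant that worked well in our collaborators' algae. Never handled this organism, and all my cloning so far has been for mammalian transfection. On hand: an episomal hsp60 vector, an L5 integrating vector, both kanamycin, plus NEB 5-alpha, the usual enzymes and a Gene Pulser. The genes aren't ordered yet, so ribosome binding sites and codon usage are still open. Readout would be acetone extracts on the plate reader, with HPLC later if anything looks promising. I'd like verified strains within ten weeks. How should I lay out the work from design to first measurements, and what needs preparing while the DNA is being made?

I'd put both dxs-idi operons under hsp60 in the L5 vector, since episomal hsp60 constructs often delete. Keep the episome as a higher-dose alternative, with empty controls for each.

Order in week one, with mycobacterial codons, a Shine-Dalgarno site about seven bases before each gene, and any algal transit peptide removed.

While waiting, establish kanamycin sensitivity, practise extractions and freeze mid-log cells washed three times in cold 10% glycerol. Trial empty vectors at 2.5 kV, 25 µF and 1,000 Ω in 2 mm cuvettes, recovering four hours before plating on about 25 µg/mL kanamycin.

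Clone and sequence in weeks four and five, transform in six, then restreak and PCR-verify by nine. In ten, compare three clones each by A450 per dry weight, keeping culture lighting constant. Use acetone-resistant plates, because polystyrene clouds.

Ask whether the variant is feedback-resistant, which might make it toxic in E. coli, where hsp60 is also active. If only the wild type clones, electroporate the desalted variant ligation directly into M. aurum, plate everything and sequence amplicons.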